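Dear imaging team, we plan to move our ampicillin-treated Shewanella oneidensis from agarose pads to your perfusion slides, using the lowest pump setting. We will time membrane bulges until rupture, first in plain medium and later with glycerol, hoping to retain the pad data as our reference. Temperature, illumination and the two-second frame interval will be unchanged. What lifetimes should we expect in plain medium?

Most people would ask about light damage, but your unchanged illumination and frame interval give no reason to expect more of it.

What does change is that an exposed structure will face moving liquid. Things that stay in place while undisturbed can come loose under those conditions, and the measurement then concerns something different. Macrophages on the cavity walls of embryonic mouse brain, for example, get dislodged during tissue preparation, so attached cells appear to have been floating.

Your bulges could similarly part from their cells. You might expect flow to burst them sooner, but in cephalexin-treated E. coli, detached bulges stop growing and so avoid rupture. We therefore suspect that your lifetimes will be longer than on pads, though we can't promise that for Shewanella, or say by how much. Any such increase would later be mistaken for protection by glycerol.

Even very slow perfusion can prolong measured lifetimes, and detachment is probably part of the reason. Please make the plain-medium run your reference, with the same slide, pump setting, ampicillin and medium switch as the glycerol run. Mark a bulge as detached when a gap appears or it moves on its own, then follow it and the cell separately. Tabulate the detached fraction for each medium, and present lifetimes with and without that group.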